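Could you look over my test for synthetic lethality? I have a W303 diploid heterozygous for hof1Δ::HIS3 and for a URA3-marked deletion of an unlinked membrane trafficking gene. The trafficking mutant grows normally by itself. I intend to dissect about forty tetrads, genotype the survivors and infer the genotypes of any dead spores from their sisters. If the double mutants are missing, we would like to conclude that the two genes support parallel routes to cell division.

Most people would dissect on YPD and lower the temperature to 25°C to protect the heat-sensitive mutant. In W303, that kills the hof1Δ single mutants, so missing doubles would tell you nothing about an interaction. Most hof1Δ spores do grow at 25°C on synthetic glucose medium, and your test depends on keeping that control class alive.

First, pour nonselective synthetic complete agar. Each litre takes 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and full supplements, among them histidine, uracil, adenine, leucine and tryptophan.

Second, digest the asci as you normally would and separate the spores on that agar. Grow them at 25°C or a little cooler. Plan on four to seven days, but wait longer if tiny colonies are still enlarging.

Third, score both markers on synthetic dropout plates at the same temperature. Make your master patches on synthetic medium as well, because YPD also injures hof1Δ cells that are already growing.

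Fourth, check the control before considering the doubles. The four genotypes should be about equally frequent, so the number of hof1Δ single colonies divided by the number of wild-type colonies should be near one. If it falls far short, distribute one batch of tetrads across rich and synthetic plates at 25°C and a cooler setting, and continue with whichever gives the best ratio.

Fifth, calculate the same ratio for the doubles. Their absence supports synthetic lethality under these conditions only when both single mutants are recovered well. The benefit of synthetic medium is known for hof1Δ alone in W303, and its mechanism is unexplained, so try those other conditions before giving up on the doubles.

Finally, grow several independent segregants of each surviving mutant class in synthetic medium at 25°C and freeze them promptly. Choose colonies typical of their class, since a surprisingly large one may carry a suppressor that would disguise the interaction.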